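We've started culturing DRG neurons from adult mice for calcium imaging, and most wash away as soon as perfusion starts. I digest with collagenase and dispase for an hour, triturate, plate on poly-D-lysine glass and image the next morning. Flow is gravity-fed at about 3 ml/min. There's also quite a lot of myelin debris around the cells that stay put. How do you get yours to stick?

Add laminin and remove the myelin before plating. Adult DRG neurons grip poly-D-lysine alone rather weakly, and debris keeps them from contacting the surface. Coat acid-washed glass with 0.1 mg/ml poly-D-lysine for at least an hour, rinse three times with water and dry. Follow with 10 to 20 µg/ml laminin for two hours at 37°C. Thaw the laminin on ice, and remove it just before plating so that it never dries.

To clear the myelin, layer the triturated suspension over 2 to 3 ml of 15% BSA in medium and spin at about 300 g for 10 minutes with the brake off. The neurons pellet while most debris stays at the interface, so aspirate that layer first, then wash the pellet once. Trimming the nerve roots close to each ganglion helps a great deal too.

Plate in a 30 to 50 µl drop at the centre of each coverslip, allow one to two hours in a humidified incubator, and then add warm medium gently down the side of the well. Imaging the next morning should be fine.

At the rig, reduce the flow to 1 to 1.5 ml/min and aim the inlet at the chamber wall. Losing cells right at the start suggests a surge or bubble, so prime the lines, match the reservoir heights and open the flow gradually. Set the suction so that the meniscus never sweeps across the cells. Check a coverslip before dye loading, after mounting and after starting flow: early losses implicate adhesion or handling, while a bare patch near the inlet implicates shear.

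Your digestion sounds reasonable, but if it takes more than 10 to 15 gentle passes per pipette to disperse the ganglia, try fresh enzyme, because damaged neurons attach badly. If healthy cells still lift, try a thin Matrigel coat or Cell-Tak. Waiting 48 hours also anchors them better, at the cost of more neurites and some drift in phenotype.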